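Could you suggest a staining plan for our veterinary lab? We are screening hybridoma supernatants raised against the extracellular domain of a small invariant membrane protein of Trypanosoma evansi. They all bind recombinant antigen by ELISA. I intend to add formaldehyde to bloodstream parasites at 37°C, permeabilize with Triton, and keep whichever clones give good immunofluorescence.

Chill the parasites before fixing, or you may discard good clones. Warm fixation apparently cross-links the variant surface glycoprotein coat over shorter proteins, and Triton cannot reopen it. Dilute with five volumes of ice-cold PBS containing 10 mM glucose and 40 mM sucrose, pellet at 4°C, and wash cold. Resuspend cold, add an equal volume of ice-cold 6% paraformaldehyde, and leave at 0°C for 10 minutes. This advice comes from limited evidence in T. brucei, which has the same kind of coat, so try your supernatants on both preparations before rejecting any.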